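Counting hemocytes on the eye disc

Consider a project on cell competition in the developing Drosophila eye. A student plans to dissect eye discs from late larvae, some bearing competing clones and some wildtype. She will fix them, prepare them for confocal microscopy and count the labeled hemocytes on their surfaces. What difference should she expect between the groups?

She should expect extra hemocytes on competing eye discs after washing. How that excess responds to wash number needs checking, because the pattern is known from fixed wing discs. There, unwashed numbers range widely, three or four gentle washes clear most cells from wildtype tissue while competing tissue holds more, and prolonged washing depletes both. Simply following whichever staining routine is at hand could therefore give a misleading negative.

Even for wing discs, laboratories do not all obtain the same result, so she should establish the pattern in her own material. Using a fluorescent reporter avoids the washes that antibodies require. She fixes both groups together and counts them after zero, four and ten gentle washes of 10 minutes each, and after four vigorous washes. At each point she divides the competing mean by the control mean. A ratio that grows with gentle washing supports unequal retention, while a constant one shows that washing is not producing the contrast.

Cells retained after fixation are not a direct measure of cells recruited in the larva. She should confirm the pattern on new discs, adopt a single protocol, and present washed and unwashed numbers together.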